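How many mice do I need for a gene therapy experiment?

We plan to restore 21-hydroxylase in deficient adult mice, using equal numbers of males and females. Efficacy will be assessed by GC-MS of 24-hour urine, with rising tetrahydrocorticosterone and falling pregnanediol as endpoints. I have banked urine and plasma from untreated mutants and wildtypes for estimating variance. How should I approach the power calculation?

Change the primary endpoint before calculating anything. Tetrahydrocorticosterone is undetectable in normal males, so even a cure could leave it blank. Reserve it as supporting evidence in females. Pregnanediol might work, but it is a guess from human metabolism that overlooks extensive hydroxylation in mice. The compound known to separate genotypes in both sexes is trihydroxylated tetrahydroprogesterone, with the additions probably at 6, 11 and 16.

Scan your banked urine in full, comparing genotypes by sex. The methyloxime-trimethylsilyl derivative should weigh 683 and fragment to m/z 652 and 562. Distinguish it from tetrahydrocortisol by its overall spectrum and retention index, then select quantifier and qualifier ions. Lacking a standard, you will have a provisional identity and semiquantitative values. Verify the separation in additional genotyped mice and against plasma progesterone.

Now estimate the standard deviation, s, of log marker values for each sex. For 80% power at two-sided 5% significance, you need roughly 16s²/d² animals per group, where d is the log difference worth detecting. Treatment responsiveness remains unproven, so measure plasma progesterone in the therapy experiment too.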